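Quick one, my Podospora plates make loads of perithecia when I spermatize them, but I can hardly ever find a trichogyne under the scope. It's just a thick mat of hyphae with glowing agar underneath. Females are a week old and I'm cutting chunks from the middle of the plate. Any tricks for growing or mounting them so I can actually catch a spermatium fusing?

Your best bet is to grow a much thinner female and image it intact. The middle of a week-old plate is the densest part, and all those perithecia tell you the trichogynes are there and working.

Grow the female on cellophane over dilute minimal medium, perhaps a quarter of the usual carbon, at about 27 °C in the light. Check from day three or four for young, well separated protoperithecia. Peeling off the cellophane leaves the glowing agar behind, although some cellophane fluoresces too, so check a blank. Alternatively, let hyphae grow from a nutrient plug across a millimetre of water agarose in a humid glass-bottomed dish. If starvation leaves too few protoperithecia, add some nutrients back.

Wash fresh spermatia off the opposite mating type, add a few microlitres, and mount with the hyphae against the coverslip, using spacers to avoid crushing them. Find a protoperithecium at low power, then follow its slender projections at 40x or 60x with DIC. Prestaining the spermatia with calcofluor and washing them helps you spot attached ones, though proving fusion takes transfer of a cytoplasmic or nuclear marker.

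Trichogynes need time to reach their targets, so image several positions every five to ten minutes for several hours. If live imaging keeps missing it, fix pieces hourly to find the window, and keep one unfixed to confirm fertilization.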